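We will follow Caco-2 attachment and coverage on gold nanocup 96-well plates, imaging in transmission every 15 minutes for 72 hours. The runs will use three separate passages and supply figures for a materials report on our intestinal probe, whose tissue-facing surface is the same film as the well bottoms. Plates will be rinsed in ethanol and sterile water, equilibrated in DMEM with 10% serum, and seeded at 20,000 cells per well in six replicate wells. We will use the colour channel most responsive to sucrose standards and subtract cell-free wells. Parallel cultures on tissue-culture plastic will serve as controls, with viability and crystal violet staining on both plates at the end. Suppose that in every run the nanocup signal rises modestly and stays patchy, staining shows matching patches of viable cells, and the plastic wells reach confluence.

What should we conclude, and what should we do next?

A weak, patchy signal from a nanocup sensor would ordinarily make me suspect the optics. The film senses only a thin layer above the gold, so a complete monolayer with sparse close contacts could look incomplete, and a channel chosen with sucrose need not be ideal for cells. Here, however, crystal violet shows the same patches independently of the plasmonic response. Shallow sensing might reduce the amplitude, but it cannot explain gaps that are also empty on staining.

Could the staining washes have torn away a loosely attached sheet? That is hard to exclude entirely, but the pattern was already present in undisturbed wells, and the recordings should show whether patches grew gradually or appeared after a sudden loss. Poor cells, inadequate medium and sparse seeding are all answered by confluence on plastic across three passages. Residual ethanol is unlikely after a water rinse and equilibration in medium. The viability of the remaining cells also argues against marked toxicity, although it says nothing about cells that detached.

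The likeliest reading is that Caco-2 cells colonize this serum-conditioned film less well than tissue-culture plastic. These data do not separate gold chemistry from topography, or weak attachment from slow spreading and growth, but a report on coverage does not need them to. Coating with collagen might well produce a monolayer, yet the figures would then describe a surface that the probe does not have.

I would go ahead with the report using the runs as they stand. Present the time courses beside the matched staining and plastic controls, and state that the film supports viable but incomplete Caco-2 coverage over 72 hours, with the sensor tracking where cells are attached. Whether limited attachment helps or hinders the probe depends on its intended use, and the finding belongs in the report as a property of the material under these conditions.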